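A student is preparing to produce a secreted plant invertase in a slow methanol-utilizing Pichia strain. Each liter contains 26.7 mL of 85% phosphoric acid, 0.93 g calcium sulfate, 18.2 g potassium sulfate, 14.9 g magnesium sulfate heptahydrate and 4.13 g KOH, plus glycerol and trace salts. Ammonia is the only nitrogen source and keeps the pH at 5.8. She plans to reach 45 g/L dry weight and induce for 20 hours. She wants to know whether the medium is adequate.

A hasty calculation would find no nitrogen among the listed salts and wrongly conclude that the culture starts without any. In fact, a large amount enters when the pH is first adjusted, and we can derive how much.

1. Convert the acid to a concentration. Since 85% phosphoric acid is about 14.7 M, 26.7 mL/L gives roughly 390 mM.
2. Find the base needed. At pH 5.5 to 6, essentially every acid molecule has lost one proton, and about a tenth have lost a second. Neutralization takes 1.1 × 390, or about 430 mM of base.
3. Subtract the share provided by KOH. At 56.1 g/mol, 4.13 g/L is 74 mM.
4. Assign the remainder to ammonia, which becomes ammonium on accepting a proton. In mM, ammonium ≈ 1.1 × phosphoric acid − KOH + ammonium from added salts. Here that is 430 − 74 + 0, or roughly 350 mM.
5. Compare this with demand. That pool contains about 5 g/L of nitrogen. Dry cells are around 8% nitrogen, so it corresponds to about 60 g/L of biomass, before counting any ammonia delivered during growth.

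The derivation shows when trouble can arise. Cutting the salts to one fifth cuts the acid too, leaving about 70 mM ammonium, which pH control is not guaranteed to maintain. Such cultures can suddenly lose all their secreted product to proteolysis, possibly through nitrogen starvation. They should receive about 5 g/L ammonium chloride from the outset.

Her 26.7 mL/L of acid, however, is the full-strength amount, and the initial reserve alone exceeds what 45 g/L of cells requires. Extra ammonium chloride would raise the conductivity for no expected benefit. She should prepare the medium as written, bring it to pH 5.8 with ammonia, run the glycerol and methanol phases, and check the product with her usual gels.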